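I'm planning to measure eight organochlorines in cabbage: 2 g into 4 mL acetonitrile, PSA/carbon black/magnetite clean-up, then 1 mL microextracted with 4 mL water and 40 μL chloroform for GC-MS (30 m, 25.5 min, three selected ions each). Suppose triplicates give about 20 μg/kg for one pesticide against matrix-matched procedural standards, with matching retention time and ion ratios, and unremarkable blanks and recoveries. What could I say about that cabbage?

My first question is whether something from the cabbage could pass for the pesticide, since chloroform will also concentrate hydrophobic compounds that survive clean-up. PSA and carbon remove much of the acid and pigment, though some waxes and sulfur compounds will remain. To create this result, however, one would have to coelute on a 30 m column and supply all three ions in the right proportions. That is unlikely for characteristic organochlorine ions, and a substantial overlap would usually disturb the ratios. Clean matrix blanks make it less likely still.

Could extraction losses or matrix enhancement distort the amount? Carbon can retain planar compounds such as hexachlorobenzene, but the standards undergo the same procedure in matrix, and recoveries are normal, so I see little room for a large bias. At 20 μg/kg, the 1 mL aliquot carries roughly 10 ng, giving a few hundred ng/mL in the chloroform, which is comfortably measurable.

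I would report that the sampled cabbage contains about 20 μg/kg (0.02 mg/kg) of that pesticide, identified by retention time and ion ratios. Whether that exceeds a legal limit depends on the compound, its residue definition, the jurisdiction and the measurement uncertainty.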